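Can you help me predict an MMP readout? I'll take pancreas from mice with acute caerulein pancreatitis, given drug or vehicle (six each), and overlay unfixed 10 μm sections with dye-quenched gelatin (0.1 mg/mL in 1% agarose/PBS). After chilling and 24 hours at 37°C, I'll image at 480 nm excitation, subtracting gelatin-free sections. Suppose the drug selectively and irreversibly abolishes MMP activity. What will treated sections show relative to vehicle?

Treated sections will probably still fluoresce strongly, perhaps almost as brightly as vehicle, even with every MMP inactivated.

Dye-quenched gelatin lights up whichever protease cuts it. Would other enzymes contribute enough to matter? In this tissue they would. Pancreas is packed with digestive zymogens, caerulein triggers trypsinogen activation, and infiltrating neutrophils add elastase. A day at 37°C in unfixed sections allows further activation, and trypsin digests gelatin readily. Your overlay contains nothing to stop these enzymes, and PBS without added calcium does not favour MMPs. Subtracting gelatin-free sections removes only autofluorescence.

A small difference would therefore not mean that the drug failed. A larger drop could partly reflect milder pancreatitis with less trypsin activation.

Add serine and cysteine protease inhibitors, such as AEBSF, aprotinin and E-64, use a Tris buffer containing calcium, and try shorter incubations. Then compare adjacent sections with and without GM6001 or 1,10-phenanthroline. The fluorescence those inhibitors remove estimates metalloprotease activity, and the MMP share of it is what should disappear in treated mice.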